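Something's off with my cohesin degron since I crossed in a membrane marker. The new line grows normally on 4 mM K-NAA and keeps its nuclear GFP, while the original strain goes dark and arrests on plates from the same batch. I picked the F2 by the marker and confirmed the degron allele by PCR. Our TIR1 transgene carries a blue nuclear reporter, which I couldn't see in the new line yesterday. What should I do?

You most likely lost TIR1 in the cross. Picking by the membrane marker and genotyping the degron didn't select for it, and if it is unlinked, a quarter of the F2 from a heterozygous F1 won't carry it. That explains the persistent GFP, normal growth and missing blue nuclei, while the original strain's arrest shows that the plates work.

To confirm, image both strains side by side at the same stage and settings, since blue reporters can be dim and gut autofluorescence is distracting. Then PCR for the TIR1 insertion and the empty site, with the original strain and N2 as controls.

- If you get only the empty-site band, TIR1 is gone and needs crossing back in.
- If you get both bands, it is still segregating, so single a dozen or more worms, blue ones if you can find them, and recover a homozygote.
- If TIR1 is homozygous but there is no blue signal, suspect silencing, particularly with a germline-expressed transgene, and rebuild from the working stock.

For the repair, cross males of the new line to your original degron strain. Provided both are homozygous for the degron, it stays fixed and you only have two loci to follow. If you need males, heat shock L4s at 30°C for 5 to 6 hours and look among their progeny. Pick marker-positive F1s, then single about 40 F2s showing both the marker and blue nuclei. With unlinked loci, about one in nine will be homozygous for both, so keep plates where all the F3 show both signals and confirm by PCR.

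Check the insertion sites before you start. If the marker and TIR1 are close together, you'll need to screen more animals for a recombinant, and if they share a landing site, you'll need a marker or TIR1 inserted elsewhere.

Retest two independent lines on 4 mM K-NAA beside the original, and freeze them once you see GFP loss and arrest.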